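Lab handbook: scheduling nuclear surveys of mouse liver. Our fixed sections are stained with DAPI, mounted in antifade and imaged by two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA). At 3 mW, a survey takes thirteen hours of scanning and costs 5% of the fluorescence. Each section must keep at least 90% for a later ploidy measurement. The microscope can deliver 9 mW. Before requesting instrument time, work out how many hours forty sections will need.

The dye is fixed DAPI, so cubic bleaching, which would rule out 9 mW, is an unsafe assumption.

1. Expect a bleaching exponent b above 1 but at most 2, and a signal exponent s near 1.7. Tripling power speeds fading 3–9 times, not 27.
2. Scale equal-count dose by 3^(b−s), because brighter frames mean fewer frames. Budget 1.4-fold, or 1.8-fold with saturation, so losses stay below 10%.
3. Provisionally request 80–105 scanning hours, since frames fall roughly 5–6.5-fold.
4. Confirm signal and fading on fresh fields at three powers, because the evidence is thin.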